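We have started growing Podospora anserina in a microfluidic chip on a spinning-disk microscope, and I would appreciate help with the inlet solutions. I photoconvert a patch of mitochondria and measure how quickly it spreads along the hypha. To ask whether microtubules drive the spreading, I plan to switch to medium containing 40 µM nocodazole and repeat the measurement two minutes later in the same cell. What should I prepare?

Prepare for a much higher dose. Rapid depolymerization in Podospora takes roughly 350 µM, and bundles that outlast even 175 µM could keep moving mitochondria. Dissolve nocodazole at 10 mg/mL in DMSO, since 10.5 µL per mL of final medium then gives 350 µM. Dilute freshly, look for crystals, and match DMSO in the control inlet. Perfuse separate chambers of a tubulin reporter strain with approximately doubling doses from 30 to 350 µM, and adopt the lowest that removes bundles within two minutes. Experience varies among laboratories, so verify this inside your chip.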